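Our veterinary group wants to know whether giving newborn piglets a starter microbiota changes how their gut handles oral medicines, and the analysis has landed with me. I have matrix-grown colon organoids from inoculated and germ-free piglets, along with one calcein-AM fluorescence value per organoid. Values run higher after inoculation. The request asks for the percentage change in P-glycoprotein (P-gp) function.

Before calculating anything, I should ask what makes the light. Calcein-AM glows only after esterases cleave it. Arriving microbes can raise gut carboxylesterases sharply while also raising P-gp, so extra signal could accompany extra pumping. Besides, an inward-facing epithelium exports into the cavity included in each measurement. Function could be up, down or unchanged, and I cannot supply a percentage.

I don't know that piglet cultures retain such induction. Measuring esterase and P-gp expression, and initial dye cleavage per milligram of lysate protein, will test that without providing a correction factor.

What I really need is a substrate that bypasses esterases, so I will order digoxin. Each piglet's cells go onto their own permeable inserts, where I will confirm tight barriers and apical P-gp. Then I will measure transport in each direction, with tariquidar or vehicle, and calculate permeability as linear rate/(area × initial donor concentration). Secretory permeability divided by absorptive permeability should fall toward one under inhibition. That fall, compared across piglets, is what the veterinarians need.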